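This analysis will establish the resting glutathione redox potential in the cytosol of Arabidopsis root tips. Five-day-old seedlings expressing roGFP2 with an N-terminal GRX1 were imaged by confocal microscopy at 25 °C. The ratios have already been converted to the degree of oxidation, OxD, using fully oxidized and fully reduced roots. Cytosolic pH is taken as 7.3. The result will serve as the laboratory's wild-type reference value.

We will calculate E = −290 + 12.85 ln[OxD/(1 − OxD)] − 59.16 × (7.3 − 7), in mV, and report both midpoint and pH. The −290 mV midpoint belongs to the fusion. Free roGFP2's conventional −280 mV would leave our reference about 10 mV too oxidizing, because an attached glutaredoxin can alter the sensor protein even though catalysis alone shifts no equilibrium. Since few measurements underpin this offset, we will titrate both purified proteins together in DTT redox buffers at pH 7.0 and adopt the fusion's fitted midpoint.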